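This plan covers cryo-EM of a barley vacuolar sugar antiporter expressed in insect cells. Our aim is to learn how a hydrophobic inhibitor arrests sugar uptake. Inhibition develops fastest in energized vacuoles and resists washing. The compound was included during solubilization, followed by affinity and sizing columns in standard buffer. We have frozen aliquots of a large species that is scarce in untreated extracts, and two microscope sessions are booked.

One session will image the material as purified. The other will image the same material after two hours on ice with 100 µM inhibitor, kept in molar excess. This second sample is our main candidate for the bound structure. Resistance to washing in vacuoles does not guarantee binding in lysate or retention in detergent, and a gradient that speeds binding may be unnecessary for it.

Before processing, we will identify the large species from its color, gel bands and a mass spectrometry search against the insect host's proteome. Drug can promote capture of a host complex, so size will count as proof of neither oligomerization nor occupancy. A homogeneous partner will be kept to aid alignment. We will then test its relevance by colocalization and co-immunoprecipitation and look for distortion against partner-free structures.

Modeling of the first map will begin from an empty resting state, and ligand will be built only into supporting density. Evidence for this approach is narrow and other groups report mixed outcomes, so comparing pocket density and conformation between our maps will decide whether barley's transporter needs the second dose.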